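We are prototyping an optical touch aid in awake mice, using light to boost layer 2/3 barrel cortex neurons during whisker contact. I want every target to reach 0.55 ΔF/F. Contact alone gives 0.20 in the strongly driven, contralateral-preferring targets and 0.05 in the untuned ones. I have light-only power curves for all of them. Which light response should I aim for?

Aim for 0.35 ΔF/F in the driven cells and about 0.60 in the untuned cells.

Touch recruits inhibition, but well-driven neurons still reach roughly the sum of their separate responses. Their light response should therefore equal the goal minus the touch response, and extra compensation would overshoot. Untuned and oppositely tuned neurons fall about 0.1 short, so add that allowance only for them.

The allowance is tentative and may vary with power. Interleave light, contact, combined and blank trials, then replace it with each group's summed separate responses minus its combined response.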